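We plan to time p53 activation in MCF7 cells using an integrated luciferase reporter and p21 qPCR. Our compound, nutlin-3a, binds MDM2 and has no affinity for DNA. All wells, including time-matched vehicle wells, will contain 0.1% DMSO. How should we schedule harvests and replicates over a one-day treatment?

Solvent stress is the usual worry, but your matched wells cover it. More interesting is that both assays depend on transcription from chromatin, and tests with a common footing can fail together. Similarly, a network trained on artificial dye mixtures can pass artificial tests yet misjudge real samples.

Nucleosome-destabilizing intercalators such as doxorubicin can activate p53 reporters without p53, and at least one induces native targets too. Findings vary between laboratories, so those compounds need checking with knockout cells and etoposide. But that route requires a drug that enters DNA and loosens histones. Yours doesn't bind DNA, and works by sparing p53 from degradation.

Go ahead with your two assays. Harvest treated and vehicle wells at 2, 4, 8 and 24 hours, repeat on three separate days, and read their joint rise as p53 activation.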